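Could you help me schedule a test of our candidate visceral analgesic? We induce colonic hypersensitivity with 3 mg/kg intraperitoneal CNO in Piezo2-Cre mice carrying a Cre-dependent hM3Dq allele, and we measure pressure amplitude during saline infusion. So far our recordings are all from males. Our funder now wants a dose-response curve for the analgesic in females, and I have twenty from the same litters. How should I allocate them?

Pressure recordings from this cross reflect activation of Piezo2-lineage neurons throughout the body, which females cannot tolerate. Your dose would kill them. Even doses above roughly 0.01 mg/kg cause labored breathing, as does an intrathecal dose that sensitizes males. Do not give those twenty CNO. Adding virus would leave their hazard intact.

1. Obtain Piezo2-Cre mice of both sexes without the hM3Dq allele.
2. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline. Inject four sites in the colonic muscle along 1 cm, about 3 cm from the anus, avoiding lumen and vessels.
3. After two months, record baselines, give 2 mg/kg CNO intraperitoneally, and watch breathing. Record again within one to two hours, piloting the timing.
4. Confirm mCherry in T13–L2 and L6 ganglia and its absence from L4.
5. Analyze each sex and test the sex-by-treatment interaction.

Do this before allocating analgesic doses, because females may have no hypersensitivity to reverse. The evidence comes from one laboratory, so check in your own pilot. If males respond and females with verified expression do not, choose another female model rather than raising CNO.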